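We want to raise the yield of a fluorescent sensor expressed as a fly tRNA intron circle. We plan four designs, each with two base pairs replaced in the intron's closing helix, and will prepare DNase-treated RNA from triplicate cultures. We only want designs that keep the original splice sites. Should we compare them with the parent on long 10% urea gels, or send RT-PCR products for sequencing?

Best answer: Plasmid carryover is the standard objection to RT-PCR, but your DNase treatment addresses it.

The choice turns on the fact that your edits remain in a covalently closed product. Denaturants may not fully unfold such products, so two of identical length can pass through a gel at different rates. Longer runs and more replicates only make that difference look more convincing.

With your designs, a helix replacement could produce a consistent upward shift. You would take that for a larger circle and might throw away your most productive sensor.

Choose sequencing. Small intron circles can be slowed by a few substitutions while keeping exactly the same junction, and even the parent can appear as a doublet with one junction sequence. The leading explanations are conformation and base modification, both unconfirmed. This is known from very little material, and other edits may truly move a cut, so test all four.

Use divergent primers on cDNA from the parent and each design. A ladder of products spaced by the circle's length supports circularity. Align each junction to its own precursor, and examine several clones wherever there is a doublet, since bulk reads can hide a minor product. Attribute altered cleavage to a design only when its reads show changed boundaries.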